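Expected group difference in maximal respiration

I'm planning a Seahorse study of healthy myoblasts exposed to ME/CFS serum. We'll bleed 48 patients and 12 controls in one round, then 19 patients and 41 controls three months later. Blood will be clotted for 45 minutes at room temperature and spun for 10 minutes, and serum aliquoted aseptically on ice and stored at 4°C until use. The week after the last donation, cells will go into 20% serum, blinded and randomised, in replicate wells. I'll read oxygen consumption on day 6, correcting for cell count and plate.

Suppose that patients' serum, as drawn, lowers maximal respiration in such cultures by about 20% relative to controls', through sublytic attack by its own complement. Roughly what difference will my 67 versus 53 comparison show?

The obvious expectation is about 20% lower maximal respiration with patient serum, since the assay is blinded, randomised and corrected for cell count and plate. That requires the serum to retain the activity it had when drawn.

Storage threatens this, because your aliquots are refrigerated and never frozen. Complement keeps well at −80°C, but at 4°C its functional activity declines over days to weeks. After three months, little lytic pathway activity should be expected, even in sterile serum. Antibodies would largely survive, but your proposed effect needs the serum's own complement.

The loss falls heavily on the patients. Of 67 patient sera, 48, or 72%, will be three months old, compared with 12 of 53 control sera, or 23%. Only 19 patient samples will be recent enough to retain much of the effect. If these keep all of it, the old ones lose it, and control sera have little complement-mediated effect at either age, the average reduction is 20% × 19/67, or about 6%. A week or more in the fridge could reduce that further. Any other effect of serum ageing on respiration would also be confounded with diagnosis, and could push the result either way.

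Adjusting for collection round cannot restore lost activity. The second round alone, with 19 patients and 41 controls, could show something closer to 20%, but with less precision. Instead, freeze single-use aliquots at −80°C on the day of collection, thaw them once, and balance patients and controls across rounds. Paired heat-inactivated aliquots and a CH50 assay would help check the mechanism.

With the present plan, the 20% expectation fails. Expect patient serum to give roughly 5–6% lower maximal respiration, possibly less, which could easily be lost in variation between donors.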